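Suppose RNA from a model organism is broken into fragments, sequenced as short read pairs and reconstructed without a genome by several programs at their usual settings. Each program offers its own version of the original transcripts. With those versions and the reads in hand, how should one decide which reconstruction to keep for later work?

Short reads rarely span a transcript, so assemblers must infer which pieces belong together. Retaining many possible reconstructions can recover whole genes while repeating sequence. Retaining few limits repetition but can leave genes broken.

Quality thus has at least two dimensions, and any single score must weight them. In model animals and plants, RSEM-EVAL ranks complete but heavily duplicated assemblies high, and TransRate does so for lean but fragmented ones, likely because RSEM-EVAL rewards completeness and penalizes redundancy far less. Their average orderings are almost opposite, so adopting one largely fixes the winner.

The first step follows, especially as laboratories obtain differing results: check your candidates under both scores, holding reads and minimum contig length constant. One score's leader placing low under the other reveals the conflict.

Next, separate the dimensions. Fragments can jointly cover a gene, so count only genes almost covered by one contig. Duplicated genes still count as complete in BUSCO, so compare duplicated BUSCOs in their own right. Report both scores, and resolve disagreement by weighing recovery against redundancy for your purpose.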